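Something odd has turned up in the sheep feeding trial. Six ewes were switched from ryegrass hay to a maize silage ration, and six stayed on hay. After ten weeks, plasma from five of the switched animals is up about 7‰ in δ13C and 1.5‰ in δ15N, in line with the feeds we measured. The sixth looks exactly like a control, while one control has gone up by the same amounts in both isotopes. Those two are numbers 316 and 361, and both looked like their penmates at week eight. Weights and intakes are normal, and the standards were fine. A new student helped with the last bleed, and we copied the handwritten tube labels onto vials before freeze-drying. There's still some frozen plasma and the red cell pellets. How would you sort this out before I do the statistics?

The samples from 316 and 361 were almost certainly swapped at the last bleed or during relabelling. The numbers are easily transposed, both isotopes have changed places, and both ewes were normal at week eight. Plasma is also unlikely to turn over completely in two weeks. I'd confirm it before changing the data, though.

First photograph and compare the original tubes, vials, bleed sheet and run list. Then run fresh aliquots of frozen plasma and red cells from both ewes, with one known animal from each group, and have someone else check the labels. Red cells last roughly four months in sheep, so a ewe on maize for ten weeks will show a smaller shift than in plasma, but should be clearly above the controls in δ13C.

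If the frozen plasma and cells both match the assigned diets, the error came at the vial stage or later, and you can use the rerun values. If both are reversed, the tubes were probably mislabelled or the ewes misidentified at the bleed. If only the plasma is reversed, the swap happened when it was drawn off. Remember that pellets from mislabelled tubes carry the same error, so they can't independently prove identity.

For that, rebleed both ewes, reading the ear tags aloud and checking their pens. Do it soon, although red cells will retain the diet signal for weeks even if the trial has ended. Should the animals be gone, genotyping the pellets against an earlier sample can settle it, as there are usually enough white cells left for DNA.

Once the swap is confirmed, correct the assignments, keep the raw file and record why. If you can't confirm it, omit those two week ten values, keep their earlier data in a mixed model, and show whether reassigning them changes the result. With a 7‰ effect, it is unlikely to. Next time, use preprinted labels with sample codes that can't be confused by transposing digits.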